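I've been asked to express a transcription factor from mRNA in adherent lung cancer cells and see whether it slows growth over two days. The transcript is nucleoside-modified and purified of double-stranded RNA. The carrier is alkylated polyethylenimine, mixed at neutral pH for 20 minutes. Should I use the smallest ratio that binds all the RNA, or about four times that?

Innate sensing of the transcript is the usual fear, but modification and purification largely deal with that. What bothers me is defining "enough" by binding, when the binder must also prevent particles from sticking to each other. That can demand more, and stuck particles probably drop onto a monolayer and concentrate the dose there.

So my supposedly mild option could give excessive expression in damaged cells. I might report growth arrest that owes much to delivery, or lose a real effect against sick controls.

I lean towards the fourfold ratio. These amphiphilic carriers can aggregate at low ratios, becoming more toxic and more potent, while still showing almost full encapsulation and over +40 mV. Since the boundary for my polymer is unknown, I'll size both preparations at 20 minutes before calling either safe. If the lean one is micron-sized, I'll repeat it at pH 5.4 without altering the amounts, and include buffer alone and polymer alone. A fall in diameter with better survival would point to aggregation. I'll use the higher ratio provided it is dispersed and cells tolerate it with a control mRNA.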